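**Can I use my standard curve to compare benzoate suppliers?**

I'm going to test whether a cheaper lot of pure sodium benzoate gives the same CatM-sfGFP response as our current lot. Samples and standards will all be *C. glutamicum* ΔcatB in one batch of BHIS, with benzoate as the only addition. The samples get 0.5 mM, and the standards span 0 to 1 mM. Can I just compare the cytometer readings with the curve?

**Best answer**

Your readings arise as the cells convert benzoate to muconate, which activates CatM and turns on sfGFP. A curve describes that response under the conditions used to make it. It can mislead when samples receive a second substrate that the standards lack, as with quinate, which boosts this strain's benzoate response. Your samples and standards get benzoate alone, in the same strain and medium, so the curve applies. Subtract the uninduced background, average your replicates, and compare the cheaper lot with the curve at 0.5 mM.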